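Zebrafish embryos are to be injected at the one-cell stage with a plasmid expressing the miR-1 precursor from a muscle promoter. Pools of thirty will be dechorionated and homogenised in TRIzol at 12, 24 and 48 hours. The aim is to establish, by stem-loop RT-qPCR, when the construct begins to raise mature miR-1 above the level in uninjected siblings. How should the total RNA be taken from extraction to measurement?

Notice that the sequence of interest is present from the moment of injection, before anything is expressed. A carrier of that sequence which survives purification can pass for newly made product. If it also needs the same first reaction to become detectable, a control without that reaction gives no warning.

The carrier here is plasmid DNA, which TRIzol does not fully remove. It could raise the earliest readings and make expression seem to start too soon. This is established for a few assays in transfected cells, and remains a suspicion in embryos.

The procedure must allow for stem-loop assays detecting precursor-encoding DNA, with or without a hydrolysis probe. Since most such signal arises only with reverse transcription, probably by copying of the DNA, a negative no-RT result is insufficient.

Incubate 5 µg of RNA with 4 units of RNase-free DNase I, buffer and 40 units of RNase inhibitor in 20 µL for an hour at 37°C. Add EDTA to 5 mM, heat to 75°C for 10 minutes, chill, and remeasure. Reverse transcribe 10 ng, with a mock-treated partner at each age. If plasmid is contributing, the treated aliquot should give the lower normalised value. Date the onset from the treated series.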